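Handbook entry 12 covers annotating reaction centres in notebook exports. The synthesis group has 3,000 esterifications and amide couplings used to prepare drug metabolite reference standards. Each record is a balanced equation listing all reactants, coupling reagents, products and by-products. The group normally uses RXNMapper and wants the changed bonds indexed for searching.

1. Confirm that the export preserves the full equations. RXNMapper can invent bond changes when co-reactants are omitted, as in bare substrate–metabolite pairs, probably because added atoms lack a source. Here every product atom has one.
2. Run RXNMapper as usual. The advantage of maximum common substructure alignment on unbalanced pairs gives no reason to switch for balanced syntheses.
3. Index the bonds that differ between the mapped sides, because these define the reaction centre.
4. Do the routine spot check, since any mapper makes occasional errors.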